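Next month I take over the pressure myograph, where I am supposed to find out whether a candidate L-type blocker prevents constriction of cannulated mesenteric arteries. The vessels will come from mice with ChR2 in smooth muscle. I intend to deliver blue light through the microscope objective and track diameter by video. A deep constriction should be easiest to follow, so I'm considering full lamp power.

Full power could hide a working drug. In ChR2 aortic rings, bright light gives nearly full contraction despite L-type block, which is reason to check my arteries. I can't borrow the aortic limit of 0.1 mW/mm², since mesenteric vessels need roughly triple the light to contract.

After confirming that 1 µM nifedipine almost eliminates KCl constriction, I'll compare constriction with and without it across intensities measured at the vessel. I'll test the candidate only where nifedipine prevents at least 95% of the response, also requiring stable intracellular pH above 0.1.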